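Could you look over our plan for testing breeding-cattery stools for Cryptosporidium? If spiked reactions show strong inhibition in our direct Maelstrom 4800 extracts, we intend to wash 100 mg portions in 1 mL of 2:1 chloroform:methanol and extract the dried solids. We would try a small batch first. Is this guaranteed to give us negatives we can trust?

Keep running the spike after washing, because the cure is only partial. You can expect the delay to shrink by three to four cycles and existing positives to survive. However, where direct extracts are strongly inhibited, nearly half remain so. For any negative still more than three cycles behind spiked water, try dilution or repurification, retaining the undiluted result since dilution also lowers the target. Make your small batch a set of washed and unwashed pairs, including unspiked known positives to reveal DNA loss. Switch if the delay drops and all those positives amplify at least as early.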